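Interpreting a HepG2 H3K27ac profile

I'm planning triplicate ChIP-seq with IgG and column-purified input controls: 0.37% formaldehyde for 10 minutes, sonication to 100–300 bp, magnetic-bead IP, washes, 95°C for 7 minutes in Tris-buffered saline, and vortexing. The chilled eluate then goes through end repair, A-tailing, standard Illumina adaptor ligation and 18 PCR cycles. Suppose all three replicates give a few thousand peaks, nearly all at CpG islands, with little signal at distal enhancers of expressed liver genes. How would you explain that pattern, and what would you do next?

Standard Illumina adaptor ligation requires double-stranded DNA. In roughly 150 mM salt, a 100–300 bp fragment of ordinary human base composition melts at roughly 80–85°C, whereas very GC-rich fragments melt near or above 95°C. Seven minutes at 95°C will therefore separate most strands, and complex, dilute genomic DNA will barely reanneal on chilling. Fragments with a GC-rich stretch that holds the strands together can zip back up and be ligated.

Your pattern is most likely the result of this selection. Acetylated CpG island promoters survive into the library, while distal enhancers, which are usually less GC-rich, drop out. Eighteen PCR cycles then amplify the survivors. The replicates agree because they share the bias, and column-purified input that skipped the heating cannot correct for it. You should not conclude that HepG2 liver enhancers lack H3K27ac.

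Repeat with elution in SDS buffer, proteinase K treatment and cross-link reversal at 65°C for several hours, followed by DNA purification. Treat the input identically. Alternatively, ligate adaptors on the beads before heating, or use a single-stranded library method on purified eluate.

To confirm the cause, run qPCR for a few liver enhancers and CpG island promoters on leftover eluate and on the library. Because qPCR also detects single strands, enhancer enrichment that is present in the eluate but missing from the library would place the loss in library preparation.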